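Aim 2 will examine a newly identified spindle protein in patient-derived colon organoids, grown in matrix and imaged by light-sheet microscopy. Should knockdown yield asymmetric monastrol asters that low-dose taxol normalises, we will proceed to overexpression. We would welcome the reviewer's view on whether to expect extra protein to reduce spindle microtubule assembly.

This prediction takes its sign from a morphological defect and its reversal by a drug. Where deficits of opposing activities can produce the same reversible defect, neither observation tells you which activity was lost.

Expecting less assembly presumes that knockdown removed a restraint. In HeLa cells, rescued asymmetry can also follow removal of an assembly promoter, so extra protein might instead increase assembly, and a real effect be dismissed as an artefact. The cause is unknown and published experience is mixed, so in organoids this is a suspicion to check.

Predict only involvement in spindle microtubule dynamics for now. Add an hour on ice followed by rewarming, and measure prometaphase spindle volume from time zero. Slower recovery after knockdown would suggest a promoter. Test purified protein for both stimulation and inhibition of tubulin polymerisation, and commit to a direction when those results agree.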